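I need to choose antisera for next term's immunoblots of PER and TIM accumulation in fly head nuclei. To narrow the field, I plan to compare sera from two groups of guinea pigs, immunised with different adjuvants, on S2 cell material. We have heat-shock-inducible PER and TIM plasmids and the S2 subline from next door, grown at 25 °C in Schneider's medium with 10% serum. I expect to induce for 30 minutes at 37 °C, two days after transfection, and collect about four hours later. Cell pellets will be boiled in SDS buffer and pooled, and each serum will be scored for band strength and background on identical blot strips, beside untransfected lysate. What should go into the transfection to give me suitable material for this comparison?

We need plenty of full-length PER and TIM, in the same amount on every strip, so let's see whether the two plasmids alone could fall short.

S2 cells have no running clock, which might tempt us to add CLOCK, but heat-shock promoters don't need it. Endogenous DOUBLETIME can promote PER turnover, though we are collecting only four hours after a strong induction, and coexpressed TIM should help protect PER. Light could cost us some TIM if next door's subline has appreciable CRYPTOCHROME, but pooling makes any partial loss equal for every serum.

Would we need extra kinases to mimic the nuclear proteins? We are boiling whole pellets, so localisation doesn't matter. Phosphorylation may differ from that in heads, but polyclonal sera generally see several epitopes, and we are only narrowing the field.

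The heat shock does more than switch on our plasmids, since it also induces the cells' own heat-shock proteins. If one adjuvant was complete Freund's, its mycobacteria could have raised antibodies that cross-react with fly Hsp70. That group might then look dirtier because of a protein that will be scarce in unshocked heads. At about 70 kDa it runs well below PER and TIM, so it wouldn't spoil our reading of band strength. Beside an unheated control, however, it could pass for a breakdown product or count unfairly against a good serum.

So let's transfect equal amounts of the PER and TIM plasmids, at the usual total DNA for our reagent, with nothing else added. We can be fairly confident of clear bands with the better sera. We should give the untransfected cells the same heat shock and recovery, and avoid rejecting a serum solely for a band near 70 kDa that appears in both lanes.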